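RNA pulldowns identify the RNA held by a chosen protein. Washing with the detergent Empigen supposedly leaves only direct or crosslinked contacts, but the exon junction complex, a group of proteins locked around spliced RNA, withstands it. Even a subunit bound through its partners recovers the RNA.

Mass spectrometry locates the sites where the small protein ubiquitin is attached. Its bond to cysteine is reputedly too unstable for routine preparation. With plenty of sample and no reducing agent, however, an identifiable portion can come through boiling and digestion.

Both signals are expected to vanish, yet enough stays to be measured.

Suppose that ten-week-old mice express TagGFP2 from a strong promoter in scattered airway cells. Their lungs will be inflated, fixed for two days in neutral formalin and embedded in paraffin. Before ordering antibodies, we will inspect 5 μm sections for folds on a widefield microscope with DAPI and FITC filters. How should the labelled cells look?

| Part | Pulldown | Mass spectrometry | Lung |
|---|---|---|---|
| Threat | Detergent | Heat, digestion | Formalin, solvents, wax |
| What is read | Retained RNA | Modified peptide | Remaining fluorescence |
| Advantage | Tight grip | Abundance | Probably abundance |

**Prediction.** The cells may be dimmed but distinct. Expecting them to be invisible could cost two unnecessary days of staining.

**What to do.** Strongly expressed TagGFP2 can be visible without antibodies in paraffin-embedded lung.

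- Dewax, rehydrate and mount in aqueous DAPI antifade, leaving out retrieval.
- Image promptly through FITC filters, with reporter-negative lung at the same settings.
- Check a known positive against its immunostained neighbour, because outcomes vary by laboratory and brightness is no guarantee.
- Reserve adjacent sections to stain if signal is faint or absent.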